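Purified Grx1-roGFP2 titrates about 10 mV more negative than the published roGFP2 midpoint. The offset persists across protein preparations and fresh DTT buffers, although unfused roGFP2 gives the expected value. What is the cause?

Most likely the fusion really does have a more negative midpoint. Grx1 catalysis alone cannot shift an equilibrium, but attaching a domain to the N-terminus changes roGFP2 itself and can lower its midpoint by about this much. Strain on the barrel may alter disulfide stability, though the mechanism is unproven. Your unfused control largely clears the buffers.

- Confirm the calibration. Measure the fusion's own endpoints with 10 mM DTT and 1 mM diamide, and its own 488 nm oxidised/reduced intensity factor.
- Exclude incomplete equilibration by titrating from both reduced and oxidised protein under nitrogen, reading at one and three hours. The curves should converge.
- Test for a structural effect by comparing the fusion with unfused roGFP2 plus free Grx1. An offset confined to the fusion implicates the tethering.

If it survives these checks, use and report your measured midpoint, with the pH. Borrowing the customary -280 mV would make your absolute potentials about 10 mV too oxidising.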